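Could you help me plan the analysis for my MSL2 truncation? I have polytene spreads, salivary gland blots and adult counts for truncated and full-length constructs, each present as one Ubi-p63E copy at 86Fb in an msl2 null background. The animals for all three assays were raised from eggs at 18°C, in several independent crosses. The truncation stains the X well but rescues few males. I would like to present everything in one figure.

A hasty verdict would dismiss your good staining as the product of a higher dose in the polytene larvae. That concern arises when spreads come from 18°C and survival counts from 25°C. Ubi-p63E can yield more protein at the lower temperature, against the familiar GAL4/UAS pattern, though the evidence extends only to jointly expressed MSL1 and MSL2 at 86Fb. Your animals all grew at 18°C, so there is no temperature difference between the assays, and the ordinary analysis applies.

1. Score X enrichment with the genotypes concealed, using identical imaging settings.
2. Normalize each MSL2 band to its loading control and compare the truncation with the full-length protein.
3. Express male survival relative to the appropriate sibling class, treating independent crosses as replicates.
4. Assemble the panels and state the temperature and copy number in the legend.

If abundance and X enrichment resemble the control while rescue is lower, conclude that the truncation localizes but functions poorly under these conditions. You need no additional rearing to support that claim.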